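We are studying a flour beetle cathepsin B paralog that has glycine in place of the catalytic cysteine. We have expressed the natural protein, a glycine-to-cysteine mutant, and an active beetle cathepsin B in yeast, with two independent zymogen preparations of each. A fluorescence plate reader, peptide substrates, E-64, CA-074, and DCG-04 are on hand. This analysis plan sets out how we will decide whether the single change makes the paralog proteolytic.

Our primary comparison is freshly activated mutant against its identically prepared parent. Demanding near-complete inhibition by 10 µM E-64 could reject a real rescue, because replacing the nucleophile leaves other substitutions that may disturb ligand binding. A long activation could also let the mutant destroy itself.

1. We will align the paralog with active relatives. Loss of Glu245 can prevent Z-Arg-Arg-AMC cleavage, and changes at His110, His111, or Asp224 may weaken CA-074 binding and exopeptidase activity.

2. Each run will include mutant, parent, active relative, unprocessed zymogen, substrate blanks, and a pepsin-only mock.

3. We will activate with immobilized pepsin at pH 4 and room temperature, sampling at 0, 1, 2, 5, 10, and 30 minutes. Each sample will receive 10 µM pepstatin A, be spun free of beads, and be assayed immediately. Later runs will use the time of peak activity.

4. Wells will hold 200 µL of citrate-phosphate buffer with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT. We will read for thirty minutes at room temperature, fit initial slopes, and vary enzyme concentration and pH, since the optimum may have shifted.

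5. We will titrate E-64 and CA-074 from 0.01 to 100 µM with a fifteen-minute preincubation. Vehicle controls will wait equally long so that decay is not counted as inhibition. Residual activity equals (inhibited slope − blank)/(vehicle slope − blank).

We will declare rescue if cleavage is reproducible, rises with processing and concentration, and stays at background for parent and mock. Protein digestion with pepstatin present will provide confirmation, and a gel must show that the parent was processed and survived. Similar activity in the parent would suggest contamination.

Weak inhibition or absent DCG-04 labeling will not reverse the decision, although the second preparation will help exclude a batch contaminant. These conditions rest on thin evidence and the structural explanations are inferred, so our titration may well show normal sensitivity.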